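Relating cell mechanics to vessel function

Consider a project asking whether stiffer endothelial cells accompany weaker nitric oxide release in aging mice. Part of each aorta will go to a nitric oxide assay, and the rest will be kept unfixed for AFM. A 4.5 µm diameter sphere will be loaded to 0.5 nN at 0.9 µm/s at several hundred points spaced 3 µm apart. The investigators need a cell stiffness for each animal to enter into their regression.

The mean deep modulus is a risky predictor because it also depends on glycocalyx coverage. Covered regions of mouse aorta yield long brushes and deep moduli near 1 kPa, while depleted regions yield short brushes and moduli approximately five times as large. An animal with more depleted surface therefore appears to have stiffer cells, and the regression can credit mechanics with an association that belongs to coverage.

Begin with the Hertz relation, F = (16/9)E√R δ^(3/2), for force F, modulus E, sphere radius R and indentation δ. Fit it close to contact for a shallow modulus, and close to maximum load for a deep modulus and contact position Z₀. Convert to separation with h = Z₀ − Z + d + δ, in which d is deflection and the piezo position Z grows toward the sample. Obtain length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), where k_BT is thermal energy, within 0.2 < h/L < 0.9.

Next, display log deep modulus against log L. Two clusters call for digesting paired tissue with hyaluronidase (5 U/ml, 2 h), which should redistribute curves toward the short, stiff cluster while roughly preserving both centers. Any other outcome calls for glycocalyx staining before sites are labeled.

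Classification is the natural first attempt for clusters that pass. One approach fits a two-component Gaussian mixture to the two logarithms, selects the best of 1000 random starts of at most 500 iterations, and allocates each curve by its higher probability. Only covered sites supply L and N.

Stiffness can then be taken, as one option, from the deep fit on covered sites and the shallow fit on depleted ones. If the leading explanation is right, and the short brush is largely the cell's own stiffening with depth, that shallow fit is already probing the cell.

Pool where there is one long, soft cluster. Where there are two verified clusters, enter stiffness and covered fraction as separate predictors.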